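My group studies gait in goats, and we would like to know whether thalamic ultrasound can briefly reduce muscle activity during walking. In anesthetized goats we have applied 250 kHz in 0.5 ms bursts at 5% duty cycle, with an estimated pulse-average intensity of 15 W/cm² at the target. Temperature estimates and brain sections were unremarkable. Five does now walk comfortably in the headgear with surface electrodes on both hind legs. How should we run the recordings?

A walking electromyogram sums the muscle activity from stepping and from anything else the animal does. If ultrasound makes a goat toss her head or jump, that enters the trace too and can easily outweigh the suppression you want. Your anesthetized work could not reveal this. Most awake sheep may react at intensities like yours, even when accustomed to the equipment, so allow for the same in goats. Scalp sensation is a possible but unproven reason.

1. Check your dose estimate. In situ pulse-average intensity equals the free-water value times skull intensity transmission. Measure transmission for goat skull, since the figure of about 0.26 belongs to sheep. Multiplying by duty cycle gives your temporal average of 0.75 W/cm², but even averages that low can disturb an animal.
2. Before collecting data, watch each awake doe during about ten seconds of sonication. Test any other pulsing scheme separately.
3. If she shakes her head or moves abruptly, reduce the intensity and test again until she remains calm. This step matters most. Sheep often need about a third of the anesthetized setting, which would be 5 W/cm² here, and occasionally a tenth. Working upward from a low level is gentler, though untested.
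4. Log her final intensity and use it for her off-target control as well. Randomize thalamic, off-target and no-ultrasound sessions, and use video to remove unrelated movements.
5. Record both legs during steady walking before, during and after one minute of sonication. For each 30-second segment, calculate 100 × (mean rectified amplitude − baseline) / baseline.
6. Look for a decrease opposite the sonicated side that is absent in controls and fades within a few minutes. Plan for a change of only a few percent.

The sheep guidance is thin and may not carry over, so rely on your own tolerance tests and controls to establish a working dose for goats.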